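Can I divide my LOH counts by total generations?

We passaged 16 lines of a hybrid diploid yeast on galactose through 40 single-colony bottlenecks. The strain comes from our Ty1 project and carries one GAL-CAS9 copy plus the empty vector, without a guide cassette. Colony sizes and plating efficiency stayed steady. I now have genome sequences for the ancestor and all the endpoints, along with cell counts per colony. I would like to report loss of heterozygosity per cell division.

First establish whether anything was cutting, because that decides your denominator. With a guide against a repeat family, prolonged induction kills most cells, and survivors have usually lost CAS9, probably through the cutting itself. They carry about as many alterations as briefly induced cells, so elapsed generations say little about exposure.

Your vector supplies no guide. There is no targeted cutting to cause an early burst of changes or select for escape, so you can use the whole passage history in the standard way.

1. Estimate generations per passage as log2 of the number of cells per colony, and sum over all 40 passages for each line.
2. Call LOH tracts against the ancestor, counting each tract once and separating interstitial from terminal events.
3. Divide total events by generations summed across all 16 lines.
4. Give a Poisson confidence interval, or bootstrap over lines if their counts vary more than Poisson sampling allows.

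Report the result as the background rate for this strain on galactose. You have no need to repeat the work with short inductions.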